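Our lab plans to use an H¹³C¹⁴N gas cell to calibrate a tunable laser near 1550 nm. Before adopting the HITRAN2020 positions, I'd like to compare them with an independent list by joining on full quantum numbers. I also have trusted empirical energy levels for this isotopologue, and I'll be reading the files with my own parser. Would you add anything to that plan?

I would add a test of the upper-state labels. For the main isotopologue, H¹²C¹⁴N, HITRAN2020 gives the wrong branch on roughly two fifths of fully assigned lines while preserving their positions, intensities and lower states. A join on labels then pairs different transitions. It isn't established whether H¹³C¹⁴N shares the problem.

Draw a random sample of your lines that have empirical positions. For each, add the wavenumber to the lower energy and compare the sum with your trusted energy for the labelled upper state. A sum that falls on a neighbouring rotational level points to a wrong upper J, arising in either the database or your parser, so compare your parsed values with the raw records.

If the database is responsible, find the source list through the per-line references. Match fully assigned lines by lower state, wavenumber and intensity alone, under the same temperature and abundance conventions. For H¹²C¹⁴N, 0.005 cm⁻¹ and a factor of two work. Correct the branches from the source, flag unmatched lines, and join without a wavenumber window.

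If the sums land on the labelled levels, run your join as planned.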